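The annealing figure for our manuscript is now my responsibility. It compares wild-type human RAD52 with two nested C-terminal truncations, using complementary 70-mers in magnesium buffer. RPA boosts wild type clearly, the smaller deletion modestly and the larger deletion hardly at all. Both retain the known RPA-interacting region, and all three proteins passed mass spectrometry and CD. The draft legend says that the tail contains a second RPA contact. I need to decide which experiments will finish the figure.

A graded loss of stimulation could also come from a graded increase in closed rings. Open RAD52 rings can be stimulated by RPA, whereas closed ones appear not to be and hold ssDNA roughly tenfold less tightly. Trimming the C terminus can favor closure without showing up as a fault in mass or CD.

I will therefore put all three through a high-resolution cation exchanger and examine each peak by electron microscopy. This behavior has not held in every lab, and ours might contain just one form. Where I find both, I will fit two Gaussians and calculate the open fraction from their heights and widths as A₁σ₁/(A₁σ₁ + A₂σ₂), taking the earlier, confirmed open peak as 1. That deserves its own panel.

The essential panel will compare only open pools, with and without RPA, at matched ring concentrations. I will titrate from below one ring per strand because excess protein inhibits. Restored stimulation would suggest that the tail governs ring opening. A remaining defect would justify a direct RPA-binding experiment. Until then, the second contact comes out of the legend.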